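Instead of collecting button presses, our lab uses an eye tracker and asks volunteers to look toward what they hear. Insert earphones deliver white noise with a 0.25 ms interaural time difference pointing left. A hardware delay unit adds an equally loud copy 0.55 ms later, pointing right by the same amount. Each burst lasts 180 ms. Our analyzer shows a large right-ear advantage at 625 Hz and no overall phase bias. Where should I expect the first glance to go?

Expect mostly leftward glances. Widen the analyzer's range and subtract the two ears' levels across the spectrum. The advantage will switch ears repeatedly, so the imbalance at 625 Hz is a poor guide. Level differences pull toward the later copy when they agree across frequency, which you can check by setting the delay to 0.25 ms.

At your setting, the overlap itself favors the earlier noise despite neutral average phase. A plausible reason is that listeners emphasize moments when each band's envelope rises, and timing at those moments points toward the lead.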